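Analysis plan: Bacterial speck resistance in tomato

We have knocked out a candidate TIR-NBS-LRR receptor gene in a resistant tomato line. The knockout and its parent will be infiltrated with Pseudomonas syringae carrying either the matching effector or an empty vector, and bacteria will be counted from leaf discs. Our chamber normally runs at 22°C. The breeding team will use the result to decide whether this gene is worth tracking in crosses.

Dropping the gene after equal counts at 22°C could discard a receptor that matters in slightly warmer conditions. Backup resistance can fail before the main receptor does. In Columbia Arabidopsis, losing RPS4 can be invisible at 22°C yet cause full susceptibility at 24°C, partly because SNC1 compensates when cooler. Reports differ between laboratories, and the window cannot be assumed for tomato, so it must be checked here.

We will pilot growth and infection at 22°C and 24°C, logging temperature at leaf height and matching humidity and light.

For each line and temperature, protection will be the mean log10 empty-vector count minus the mean log10 effector count. The endpoint is parental protection minus knockout protection.

Equal, substantial protection will trigger a slightly warmer test. Absent parental protection will be treated as excessive heat or assay failure. Any difference will be confirmed independently at a temperature where the parent remains resistant.

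Because some backups survive warming, a persistent null will be reported as no detectable requirement in this line at the temperatures tested.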